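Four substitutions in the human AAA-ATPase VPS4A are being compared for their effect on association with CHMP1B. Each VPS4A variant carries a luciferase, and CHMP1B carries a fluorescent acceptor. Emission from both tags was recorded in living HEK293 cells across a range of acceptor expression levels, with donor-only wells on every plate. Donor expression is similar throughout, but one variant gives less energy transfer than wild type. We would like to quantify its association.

A binding signal reflects both a protein's sequence and the conditions it has passed through. For purified AAA-ATPases, those conditions include the nucleotide in the purification buffers, whose effects can differ between mutants and survive brief ATP incubation. That is why purified variants and wild type are compared after preparation both with and without ADP.

These measurements were made in living cells. The proteins never left the cellular nucleotide pool, so there is no purification history to control, and the standard analysis applies.

Light in the acceptor channel, A, consists of transferred energy plus donor spillover. Spillover is proportional to donor emission, D, so A = transfer + cD, where c is A/D in donor-only wells. Dividing by D and rearranging gives the corrected signal, B = A/D − c.

Because B also depends on how much acceptor is available, plot it against the acceptor-to-donor expression ratio. Compare variants with wild type at matched expression across independent transfections. A consistently lower curve supports reduced association in cells, with the usual qualification that tag orientation also affects transfer.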